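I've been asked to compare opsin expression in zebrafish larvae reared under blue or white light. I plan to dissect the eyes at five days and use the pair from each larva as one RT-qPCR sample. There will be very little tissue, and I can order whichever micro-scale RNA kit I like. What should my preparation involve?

I'll start with RNeasy Plus Micro and use its gDNA Eliminator column. In tiny whole-embryo samples, that leaves scarcely any genomic DNA, while RNAqueous Micro stays contaminated after its own DNase and keeps some through a second digest. The ranking may not carry over to eyes, so I'll run qPCR on 2 ng of RNA without reverse transcription, beside water and a genomic control that must amplify. I'll target elfa and loopern4, since the multicopy repeat shows traces the gene misses. If elfa amplifies or loopern4 is strong, I'll digest and retest. Otherwise, I'll measure the opsins.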